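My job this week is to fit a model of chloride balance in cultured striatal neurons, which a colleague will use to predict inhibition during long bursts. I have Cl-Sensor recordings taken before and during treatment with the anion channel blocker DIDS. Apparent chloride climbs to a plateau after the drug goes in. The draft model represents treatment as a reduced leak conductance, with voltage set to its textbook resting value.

With voltage fixed, shrinking an inward leak can only lower chloride, so I'd be tempted to discard the climb as acidification. But nobody measured voltage. DIDS might depolarize the cells and increase entry through the remaining conductances, making my fitted leak and the burst predictions wrong.

Before fitting, I'll request current-clamp measurements during DIDS and repeat imaging with external chloride cut to about 8 mM using gluconate. If the climb goes away, I'll model it as influx using the measured voltages. If it stays, I'll investigate pH and the drug's own fluorescence first.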